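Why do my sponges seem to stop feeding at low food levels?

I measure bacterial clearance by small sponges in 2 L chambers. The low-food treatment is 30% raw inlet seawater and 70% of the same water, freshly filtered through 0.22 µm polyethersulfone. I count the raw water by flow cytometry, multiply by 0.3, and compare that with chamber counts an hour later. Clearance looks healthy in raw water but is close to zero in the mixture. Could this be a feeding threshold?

Fix the starting count before inferring a threshold. Roughly a tenth of coastal prokaryotes pass that membrane, so your diluent adds bacteria.

With raw abundance N, raw-water fraction D and passage f, the chambers start at N₀ = N × [D + (1 − D) × f]. Taking f = 0.12 gives 38% of raw abundance, or about 36-41% for the usual polyethersulfone range of 0.09-0.15. A sponge could remove over a fifth of those cells and merely reach your assumed starting value.

Clearance is (V/t) × ln(N₀/Nₜ), where V is chamber volume, so you are probably missing about 0.5 L per hour. Treat that as approximate, because the range comes from limited sampling and other membranes differ.

On the next run, count each chamber at the start and subtract any clearance in matching sponge-free chambers. Obtain your own f by dividing the filtrate count by the raw count, with dim cells included.

The mixture also offers a different diet. Cells that pass are smaller and differ taxonomically from those retained, so the sponges may capture them with a different efficiency.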